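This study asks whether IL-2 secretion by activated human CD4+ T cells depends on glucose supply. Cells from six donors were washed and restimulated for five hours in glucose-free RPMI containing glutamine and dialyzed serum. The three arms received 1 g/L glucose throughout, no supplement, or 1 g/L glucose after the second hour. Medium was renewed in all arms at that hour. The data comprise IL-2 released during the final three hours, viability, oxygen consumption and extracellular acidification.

The primary analysis will compare log IL-2 concentrations across arms by repeated-measures ANOVA, matched by donor. The two planned contrasts are deprived versus continuously fed cells and refed versus deprived cells. Each will be reported as a geometric mean ratio with a confidence interval and a Holm-adjusted P value.

A selectivity screen would come first if glucose use had been restricted with a transporter inhibitor. WZB117 can reduce respiration in these cells from 1 µM while needing about 100 µM to shut down glycolysis, so a selective dose may not exist. Findings vary among laboratories, and anyone using it should titrate against both rates in their own cells.

Here the arms differ only in the glucose supplied. No compound is present to act on a second target, so the analysis will proceed without that screen. Changes in oxygen consumption will be read as responses to glucose availability.

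Lower IL-2 during deprivation, with recovery on refeeding and comparable viability, will be taken as evidence that secretion depends on glucose under these conditions.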